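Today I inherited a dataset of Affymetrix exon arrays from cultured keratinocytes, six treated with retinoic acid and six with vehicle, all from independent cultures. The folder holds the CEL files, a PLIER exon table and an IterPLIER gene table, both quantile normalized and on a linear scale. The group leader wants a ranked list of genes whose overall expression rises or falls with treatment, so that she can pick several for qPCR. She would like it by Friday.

Seeing those two tables together makes me stop and think. They cause trouble when one is subtracted from the other to measure splicing. IterPLIER tends to give larger changes than PLIER, so exons in induced genes look skipped and exons in repressed genes look included. For that job I would rebuild both tables with RMA and check that the splicing index did not follow gene fold change.

This request, though, concerns overall gene expression. I will compare gene estimates with gene estimates from the same algorithm, and no exon value enters the calculation. The mismatch has nowhere to arise. IterPLIER and RMA perform similarly for detecting differentially expressed genes, so I will use the table I have.

First, I will match the columns to the sample sheet and read the array quality reports.

Second, I will add a small constant to steady values near zero, then take log2. I will note the constant in the methods.

Third, I will look at signal distributions and a principal component plot for failed arrays, swapped labels or batch effects.

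Fourth, I will remove genes that are near background in both groups. A gene expressed in only one group stays, since it may be among the strongest responders.

Fifth, I will calculate each gene's log2 fold change as the treated mean minus the vehicle mean. I will test it with a moderated t-test, including processing batch in the model if there was more than one.

Sixth, I will apply the Benjamini–Hochberg correction, keep genes at a false discovery rate below 5%, and rank them by size of change, with increases and decreases listed separately.

Finally, I will attach annotations and mean signals so that she can choose well-expressed candidates. Her qPCR will provide an independent measure of each change. Nothing needs resummarizing, and Friday looks comfortable.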